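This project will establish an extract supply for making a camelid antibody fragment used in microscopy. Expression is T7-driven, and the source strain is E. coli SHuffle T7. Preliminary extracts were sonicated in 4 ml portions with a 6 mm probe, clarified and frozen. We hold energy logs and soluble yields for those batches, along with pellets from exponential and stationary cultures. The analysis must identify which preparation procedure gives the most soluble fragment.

We will select sonication energy jointly with run-off, a warm incubation of clarified extract. Deciding on run-off at one energy could mislead us. BL21 Star (DE3) does well without it at optimal energy, yet benefits at twice that energy, when the extract has lost activity. Support for this pattern is limited, and we will treat it as a hypothesis for our strain.

1. We will express each dose as joules delivered divided by milliliters of suspension. The reference optimum of about 540 J/ml belongs to 1 ml portions and a 3 mm probe, so a preliminary energy series will locate ours. Cell density, amplitude, pulsing and cooling will stay fixed.
2. Cells from each harvest phase will receive half, equal to or double our estimated optimum.
3. All six lysates will receive DTT to 3 mM and be clarified at 12,000 × g for 10 minutes at 4°C.
4. Each supernatant will be divided. One part will be flash-frozen immediately, and the other after one hour at 37°C and an identical second spin.
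5. The twelve extracts will be assayed in triplicate at 30°C for 20 hours. Soluble antibody fragment will be the outcome, because a GFP reporter might favor a different extract.
6. For each energy and harvest, we will report mean yield with run-off divided by mean yield without it. We predict ratios above one at the highest energy.
7. An ANOVA will include all three factors and their interactions. The primary test is the interaction between energy and run-off, since averaging across energies could conceal opposing effects.

We will choose the procedure by absolute yield, because a large ratio may represent only partial recovery of a poor extract. An independent preparation must confirm the choice, and the final protocol will state the dose at which its run-off instruction applies.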